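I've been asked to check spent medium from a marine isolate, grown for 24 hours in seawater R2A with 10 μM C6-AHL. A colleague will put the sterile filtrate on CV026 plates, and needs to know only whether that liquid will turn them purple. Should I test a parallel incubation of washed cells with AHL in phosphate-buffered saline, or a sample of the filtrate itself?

Overgrowth of the reporter by the isolate isn't a concern, since the liquid is filtered. I do notice that I may be reading an absent signal after a long incubation, and an absence never says what caused it. Seawater R2A can wipe out this halo even when sterile, by an unknown route, so that inactive isolates pass for degraders. That is why degradation screens move the cells into buffer.

But that mistake requires someone to attribute the loss to the cells, and my colleague is attributing nothing. If the medium removes the response, it will do so on her plates as well as mine, and my answer will hold. A buffer incubation would describe a liquid she isn't going to use.

I'll load the filtrate itself, beside the ordinary fresh AHL positive control, and read the plate after 24 hours at 30°C.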